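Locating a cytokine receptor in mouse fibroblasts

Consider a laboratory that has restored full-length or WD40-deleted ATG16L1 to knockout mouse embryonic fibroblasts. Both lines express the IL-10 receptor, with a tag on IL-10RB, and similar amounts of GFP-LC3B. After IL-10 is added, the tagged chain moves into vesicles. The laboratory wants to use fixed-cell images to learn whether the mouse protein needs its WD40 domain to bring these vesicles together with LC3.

A fixed image records only the encounters in progress. IL-10RB probably passes through LC3-positive compartments quickly, so ligand alone gives little overlap in either genotype and can hide a real difference.

The remedy is to slow the passage with bafilomycin A1. Incubate both lines with 75–100 nM in complete medium for one to two hours, then stimulate with about 50 ng/ml IL-10 for 30 minutes without removing the drug. Fix the cells and calculate, per cell, LC3-positive receptor vesicles divided by all receptor vesicles. Report the denominator too, since WD40 loss lowers it. Ordinary autophagosomes also accumulate, so include a drug-only well and shift one channel to estimate coincidental overlap.

Students often object that bafilomycin inhibits V-ATPase-driven lipidation, another WD40-dependent event. That inhibition rules out the drug as a trap for LC3-associated phagocytosis, but it does not extend to everything the domain does. For IL-10RB, the drug makes the WD40 requirement visible.

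Support for this approach is narrow and comes from engineered cells. In a new system, confirm that the two genotypes separate, and adopt the shortest exposure that does so clearly.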